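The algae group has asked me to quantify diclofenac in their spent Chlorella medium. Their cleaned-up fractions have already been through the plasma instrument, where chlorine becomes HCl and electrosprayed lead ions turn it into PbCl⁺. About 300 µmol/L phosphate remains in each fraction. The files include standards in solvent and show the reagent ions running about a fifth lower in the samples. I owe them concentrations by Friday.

I should not assume that chlorine also fell by a fifth. With lead and phosphate, a third of that loss is nearer the mark. Aqueous binding constants flag lead as chloride-selective, and the PbH₂PO₄⁺ formed from its reagent ions probably keeps making PbCl⁺. Rescaling by reagent intensity would therefore credit the medium with too much drug.

That expectation is untested in algal medium, so I will spike a fraction with diclofenac and divide the signal increase by the same spike's signal in solvent. Dividing the apparent concentrations by this ratio gives my correction.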